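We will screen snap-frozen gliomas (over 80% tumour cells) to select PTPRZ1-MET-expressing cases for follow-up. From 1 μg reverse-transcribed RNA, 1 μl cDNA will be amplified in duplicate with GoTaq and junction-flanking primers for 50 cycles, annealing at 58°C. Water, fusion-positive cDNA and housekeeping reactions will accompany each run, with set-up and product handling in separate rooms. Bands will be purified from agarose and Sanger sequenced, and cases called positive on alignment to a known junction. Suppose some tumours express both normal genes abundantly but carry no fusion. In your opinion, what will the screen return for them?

The screen should return these tumours as fusion-negative, with a housekeeping band and no confirmed junction.

One primer binds PTPRZ1 and the other binds MET, so exponential amplification needs a molecule carrying both sequences. The separate normal transcripts do not provide one, however abundant they are. Fifty cycles may bring up misprimed bands or occasional chimeras from template switching, but these generally join at chance stretches of similar sequence and are very unlikely to recreate a known exon-to-exon junction. They would therefore fail the Sanger alignment. Carryover of real fusion product could pass it, but separate rooms, water controls and duplicates guard against that. The design is suitable for selecting cases.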